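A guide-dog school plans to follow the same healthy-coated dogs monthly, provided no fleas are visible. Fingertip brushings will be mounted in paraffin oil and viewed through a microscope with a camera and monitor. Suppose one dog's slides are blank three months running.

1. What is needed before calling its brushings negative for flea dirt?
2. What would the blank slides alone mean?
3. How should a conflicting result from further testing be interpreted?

1. Test unoiled debris on white blotting paper. Add three drops of sterile water, allow ten minutes' drying and look for reddish halos.
2. They would leave traces possible. Paper reads positive more often than microscopy in such dogs, mainly when contamination is light.
3. A halo could be dirt or bloody crust, so mark both at ×40 before wetting and inspect the skin. If the extra halos come from dirt, splitting is worth trying, though it may not beat one whole-sample test. Start with half each way and accept either positive.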